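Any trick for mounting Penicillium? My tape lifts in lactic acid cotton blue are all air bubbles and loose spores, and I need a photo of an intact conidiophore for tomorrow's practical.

Wet it with ethanol first, because the conidia repel water and trap air. Lay the tape sticky side up on a slide, add a drop of 70% ethanol, then add stain before it dries and lower a coverslip.

Sample a young colony with the lightest touch, just where white turns green. If spores still hide everything, tease out a sliver of that margin with a little agar, rinse with ethanol and mount without pressing.

If the plate is green throughout, try its youngest edge and rinse twice, since a slide culture needs several days. Search the edges of the mount at 400×, take your photo today, and seal the best slide with nail varnish for tomorrow.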